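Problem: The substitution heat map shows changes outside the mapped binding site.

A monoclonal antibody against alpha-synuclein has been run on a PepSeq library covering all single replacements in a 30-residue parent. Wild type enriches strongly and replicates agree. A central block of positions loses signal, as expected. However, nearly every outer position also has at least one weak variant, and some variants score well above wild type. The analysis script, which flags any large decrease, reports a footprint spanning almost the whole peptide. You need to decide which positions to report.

Regroup the flanking variants by the amino acid introduced, and look at cysteine first. With a cysteine-free parent such as this one, a single added cysteine tends to depress enrichment at any position, although one might expect dimers to improve capture. A script that flags any decrease can therefore mark the entire peptide.

Plot each group against the wild-type range. Estimate the penalty as the median of (cysteine-variant Z / wild-type Z). Expect the other groups to scatter on both sides of wild type, sometimes widely, without a dependable direction. That scatter measures the influence of context.

Then rebuild the footprint with these checks.

1. Verify the boundaries. Find the site with overlapping peptides, then shorten it from each end while restoring length at the other with alanine, glycine, serine and threonine.
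2. Verify coverage. You need triplicates of wild type and all 19 replacements per position, plus ample nonbinding peptides for background.
3. Verify scoring. Express counts as reads per million, form bins by buffer-only abundance, and subtract each peptide's control mean. Use the mean and standard deviation of each bin's 95% highest-density interval in Z = (value − bin mean) / bin standard deviation. Repeat the grouping if scores or boundaries change.
4. Replace the flagging rule. Require most substitutions to abolish binding, for example at least 12 of 19 with mean Z under 5 when the parent is strong. Discard calls supported only by cysteine.
5. Compare the surviving positions with the trimmed site, which should contain them. Test any important apparent affinity change independently, for instance by surface plasmon resonance.

Support for the cysteine pattern is narrow, so check that it recurs across your flanks. Disulfide bonding has not been shown to cause it, and adding reductant is not an established fix. The pattern is also unverified for other platforms, folded proteins and parents that already have cysteine. Conformational contacts will generally escape this scan.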